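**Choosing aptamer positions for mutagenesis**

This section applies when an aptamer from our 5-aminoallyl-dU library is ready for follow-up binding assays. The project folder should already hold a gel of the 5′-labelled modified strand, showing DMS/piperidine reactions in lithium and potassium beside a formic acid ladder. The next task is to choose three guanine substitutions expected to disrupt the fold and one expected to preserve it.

Assign bands to aminoallyl-dU (X) in both reactions before choosing any mutant. X is cleaved where thymine would leave a gap, so a conventional reading can direct substitutions to the wrong guanines.

1. List A, G and X for the ladder, and G and X for DMS. Each omitted X shifts higher DMS assignments one guanine toward the 3′ end.
2. Align the list with an unmistakable cluster, because small fragments can be lost during precipitation.
3. Label shared bands from the known sequence, since their presence in both reactions cannot separate G from X.
4. Compute 1 − (potassium intensity / lithium intensity) at guanines, using background-subtracted signals normalised to lane totals. Exclude X because it does not measure guanine accessibility.
5. Choose strongly protected guanines for disruption and a verified exposed guanine for the control. An apparently exposed G may really be an adjacent X.
6. Settle ambiguous positions before ordering, because evidence for X cleavage is sparse. A thymine version should show the pattern without the X bands.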